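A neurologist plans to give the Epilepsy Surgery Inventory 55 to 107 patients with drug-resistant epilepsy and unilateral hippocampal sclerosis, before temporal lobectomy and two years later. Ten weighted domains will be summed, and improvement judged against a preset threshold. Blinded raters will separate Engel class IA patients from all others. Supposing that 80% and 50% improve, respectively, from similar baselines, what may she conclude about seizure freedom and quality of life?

Consider what a patient with only auras lives through after surgery. She feels the familiar rising sensation, stops, and waits to see whether she will lose awareness. It passes, but some vigilance remains, and she brings that to the questionnaire. Whether she counts as seizure-free could therefore matter.

Engel IA settles this by excluding auras, so she belongs with the others. If she does nearly as well as completely seizure-free patients, her presence narrows the gap. If auras trouble her, that is a real cost of continuing seizures. Neither creates a false association, and unreported auras would probably blur the contrast too. Likewise, someone who had one seizure months after surgery may feel entirely well at two years, yet falls outside IA, again tending to narrow the gap.

The neurologist may conclude that complete seizure freedom, including freedom from auras, is associated with more frequent meaningful improvement in quality of life at two years: 30 percentage points more, or 1.6 times as often. With reasonably balanced groups, the 95% interval would be roughly 13 to 47 points. Half the others also improve, so complete freedom is not required for improvement. The comparison does not establish that seizure freedom alone caused the difference, or isolate the effect of auras.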